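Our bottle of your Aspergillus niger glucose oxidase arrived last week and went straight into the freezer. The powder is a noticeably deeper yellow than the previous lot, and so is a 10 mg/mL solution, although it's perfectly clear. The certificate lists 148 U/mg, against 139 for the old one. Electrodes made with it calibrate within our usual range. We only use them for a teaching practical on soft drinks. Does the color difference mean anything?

Almost certainly nothing that matters. Glucose oxidase is naturally yellow because of its bound FAD cofactor, and the shade varies between lots with purity and traces of pigment from the fermentation. A clear solution and normal calibrations show that yours is fine to use.

The two activities differ by only about 6%, so keep your recipe as it is. The students' calibrations will take care of any small change in sensitivity.

Store the powder tightly closed at about −20 °C, dry and dark, and let the bottle reach room temperature before opening so that moisture doesn't condense inside. For the practical, make up the glucose standards the day before so that the anomers equilibrate, and use well-diluted, degassed drinks in buffer.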